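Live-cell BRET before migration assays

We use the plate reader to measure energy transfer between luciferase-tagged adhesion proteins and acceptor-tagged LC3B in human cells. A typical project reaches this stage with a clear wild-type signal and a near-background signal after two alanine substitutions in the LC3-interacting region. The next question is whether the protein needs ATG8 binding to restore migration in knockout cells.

1. Also delete the core and its C-terminal flank, initially −1 through +8 from the aromatic residue, because neighboring residues may preserve binding. Spare folded domains and localization signals. These boundaries have limited support, so verify them below.

2. Measure wild type and both mutants with LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2 at matched expression. Losing LC3B can leave most interactions, and migration, intact.

3. Assay migration with both mutants, but call one binding-deficient only if every wild-type interaction falls strongly. Otherwise, rescue could reflect the remaining paralogs.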